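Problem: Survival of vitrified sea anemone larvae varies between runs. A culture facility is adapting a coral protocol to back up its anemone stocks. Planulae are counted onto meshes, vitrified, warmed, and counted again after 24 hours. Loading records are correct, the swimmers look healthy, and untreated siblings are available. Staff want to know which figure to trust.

Dividing swimmers by larvae loaded assumes that none has split. Vitrified coral larvae can apparently break into smaller, normal-looking swimmers, inflating the count. Whether anemones do so needs checking in each run. Count only normally shaped bodies moving forward, then photograph about 100 at random, plus 100 untreated siblings of equal age. Estimate volume as (4/3)πb²c, with b half the length and c half the width. Report the ratio of median volumes beside each percentage. Where treated swimmers are much smaller, trust that percentage only as a ceiling on whole-larva survival.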